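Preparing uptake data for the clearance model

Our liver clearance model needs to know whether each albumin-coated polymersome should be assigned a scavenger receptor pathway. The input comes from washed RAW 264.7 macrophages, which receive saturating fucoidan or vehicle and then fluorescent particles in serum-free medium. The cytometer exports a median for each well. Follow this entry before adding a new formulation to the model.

1. Run protein-free particles alongside coated ones under both treatments, because fucoidan can stimulate polymersome uptake here and conceal blockade.
2. Calculate R = fucoidan median / vehicle median for each form and replicate, after background subtraction. The stimulation is too little studied for a standard correction.
3. Compare the ratios through the coating-by-fucoidan interaction on log fluorescence, since a lower coated R suggests protein recognition.
4. Never omit the pathway merely because coated R is near one. If protein-free R exceeds one, opposing effects may have cancelled, so check by SR-A1 knockdown.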